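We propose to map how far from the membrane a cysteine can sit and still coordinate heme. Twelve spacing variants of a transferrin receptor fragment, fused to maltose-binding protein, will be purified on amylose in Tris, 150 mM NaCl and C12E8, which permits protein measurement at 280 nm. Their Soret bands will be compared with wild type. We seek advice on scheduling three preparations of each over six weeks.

Review: The schedule commits every preparation to one solubilizing agent, selected for convenience. A component that so outnumbers the protein can suppress the very response being sought, and replication will not expose it. The protease inhibitor PAI-1 offers a precedent: tested in its high-salt storage buffer, it seems largely indifferent to copper that would otherwise inactivate it.

The detergent could similarly flatten your comparison. This fragment binds heme through two thiolates in Triton X-100, but in dodecyl maltoside even the wild type resembles a cysteine mutant. That evidence is slender, and C12E8 is untested. Should it do likewise, you might conclude that spacing is irrelevant.

Reserve the first week for wild type and one cysteine mutant. Purify each in C12E8 and in fresh Triton, using 1% Triton to solubilize and 0.1% afterwards, with a separate protein assay. Require a detergent in which wild type shows bands near 370 and 450 nm and the mutant clearly differs. Only then schedule the three rounds in that detergent, with wild type in every batch.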